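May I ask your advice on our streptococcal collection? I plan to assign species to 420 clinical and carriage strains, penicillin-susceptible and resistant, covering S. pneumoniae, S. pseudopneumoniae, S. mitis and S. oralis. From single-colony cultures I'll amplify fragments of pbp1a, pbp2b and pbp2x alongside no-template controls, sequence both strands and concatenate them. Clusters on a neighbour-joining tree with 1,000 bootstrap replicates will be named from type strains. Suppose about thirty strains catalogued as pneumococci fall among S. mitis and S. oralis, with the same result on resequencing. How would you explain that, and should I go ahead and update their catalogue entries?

Let's imagine that we rename these thirty strains and later find that they were pneumococci all along. Our blanks were clean, both strands agreed and the bootstraps were high. Where could we have gone wrong?

We might suspect mixed or mislabelled cultures. Single colonies and clean traces make mixtures unlikely, and although an old misidentification could explain some strains, we would need independent evidence to blame all thirty on that. The step that none of our controls tests comes earlier, when we assumed that these three genes follow the ancestry of the organism.

Here that assumption fails badly. Pneumococci are naturally transformable, and they acquire penicillin resistance chiefly by replacing parts of pbp1a, pbp2b and pbp2x with sequences from relatives, especially S. mitis and S. oralis. These mosaic blocks can differ from susceptible pneumococcal sequence by roughly 20% and can span much or all of an amplified fragment. That is ample to pull a strain into the donor's cluster. Concatenation won't rescue us, because penicillin selects for changes at all three loci together. Resequencing simply confirms the imported sequence, and bootstrapping can strongly support its placement. Since our collection includes resistant strains, we should expect this to happen.

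So our likeliest explanation is that most of the thirty are true pneumococci carrying mosaic pbp genes, and we should not update their entries. Let's first check their penicillin MICs, which we expect to be raised, and inspect each alignment for mosaic blocks. Then we should assign species across the collection using multilocus analysis of seven housekeeping genes, or preferably a core-genome phylogeny with the type strains, supported by bile solubility, optochin testing and pneumococcal-specific lytA PCR. We would rename only strains that this independent evidence places outside S. pneumoniae, and keep the pbp sequences as resistance data.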